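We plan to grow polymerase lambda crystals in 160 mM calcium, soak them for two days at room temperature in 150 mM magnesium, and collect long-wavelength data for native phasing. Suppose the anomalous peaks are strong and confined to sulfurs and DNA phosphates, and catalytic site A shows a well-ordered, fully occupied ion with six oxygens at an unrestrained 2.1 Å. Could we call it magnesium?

Best answer: People will ask whether restraints manufactured that distance, but you aren't applying any.

You are naming an ion after a replacement soak, which goes wrong when the earlier occupant lingers and exchange is inferred from something else. After a cold day in magnesium, lambda's site A can still be about 70–80% calcium, despite product formation or complete exchange at neighbouring site B. With only those indirect signs, you would test a calcium/magnesium mixture first.

Your phasing data, though, report on site A itself. At the wavelengths normally used for this, calcium gives a stronger anomalous signal than sulfur or phosphorus, so a substantial amount couldn't hide while they stand out. Sodium would give distances of about 2.3–2.5 Å. So yes, build magnesium at site A and refine it normally.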